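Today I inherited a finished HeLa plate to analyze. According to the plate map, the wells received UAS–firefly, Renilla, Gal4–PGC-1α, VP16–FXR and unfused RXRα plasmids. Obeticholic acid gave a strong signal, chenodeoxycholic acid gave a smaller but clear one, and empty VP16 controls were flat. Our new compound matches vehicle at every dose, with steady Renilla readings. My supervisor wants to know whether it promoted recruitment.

A flat FXR result would worry me if the cells had been left to rely on their own RXR, since that can conceal recruitment even though Gal4 binds the DNA. These wells already received RXRα, however, and both the strong and the weaker agonist registered. That source of false negatives does not apply, so I can analyze the plate normally. I will divide the compound's firefly/Renilla ratio by the vehicle ratio and report no detectable PGC-1α recruitment at these doses under these conditions.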